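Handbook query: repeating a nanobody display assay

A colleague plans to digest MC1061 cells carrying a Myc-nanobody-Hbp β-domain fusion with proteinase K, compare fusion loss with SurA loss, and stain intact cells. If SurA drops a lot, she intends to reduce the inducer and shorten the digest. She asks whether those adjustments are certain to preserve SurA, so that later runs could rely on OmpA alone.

No, neither adjustment is a proven fix. With this fusion, 100 µg/ml proteinase K for 30 minutes at 37 °C costs the cells nearly half their SurA while OmpA barely changes. The fusion may weaken the envelope, but handling or digestion could also be at fault.

1. Keep mock and digested portions from each culture, stop them with PMSF, and blot for fusion, OmpA and SurA. The background is not constant, so it must come from those cells.

2. If much SurA disappears, run uninduced cells in parallel. This helps show whether expression contributes.

3. Try less inducer or a shorter digest, one change at a time. These are sensible first attempts, and only SurA will show whether they helped.

4. Compare the losses even if SurA still falls. The Hbp fusion is almost wholly digested, well past that background, so SurA loss alone does not spoil the assay.

5. Stain unpermeabilized cells with anti-Myc for independent confirmation.

Retain SurA in every run, and score display when fusion loss clearly surpasses it and staining is positive.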